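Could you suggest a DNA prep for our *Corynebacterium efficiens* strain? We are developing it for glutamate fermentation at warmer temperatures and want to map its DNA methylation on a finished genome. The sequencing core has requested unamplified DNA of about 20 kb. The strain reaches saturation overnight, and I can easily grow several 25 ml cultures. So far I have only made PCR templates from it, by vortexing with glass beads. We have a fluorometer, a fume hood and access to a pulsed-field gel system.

Put the beads aside and pilot a lysis with Zymolyase and mixed detergents. In your strain's close relative *C. glutamicum*, mechanical breakage can reduce DNA to 2–8 kb, and detergents alone can fail however long you wait. The combination can deliver about 20 kb.

Zymolyase is sold to digest yeast β-1,3-glucan, which your cells lack, but the product also contains protease. That may explain its usefulness, so do not swap in purified glucanase. The mechanism is unconfirmed and support is limited to one *C. glutamicum* isolate, so begin with every ingredient and include a control.

1. Spin two saturated 25 ml overnight cultures at 4,000 × g for 5 minutes. Use LB if your strain grows well in it.
2. Take up each pellet in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A.
3. Give one tube 30 units of Zymolyase 100T, or 0.3 mg at 100 units/mg. The other will show what happens without it. Keep the SDS at full strength. The recipe requires neither lysozyme nor proteinase K.
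4. Hold both at 50°C for 30 minutes. This is warmer than yeast protocols because it is meant to favor the protease.
5. Move them to 37°C for 3 hours, tipping occasionally. Thickening signals the release of long DNA.
6. In the hood, extract with phenol:chloroform:isoamyl alcohol by inversion. Transfer the aqueous layer with a wide-bore tip.
7. Precipitate with isopropanol, rinse with 70% ethanol and let the DNA dissolve without vortexing.
8. Quantify by fluorometry, as there is no established yield, and run a pulsed-field gel.

Submit the DNA if it runs near 20 kb and meets the core's quantity and purity requirements. A thin lysate with little DNA points to incomplete lysis, while a smear under 10 kb points to shearing or degradation. Even good input may give considerably shorter reads.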